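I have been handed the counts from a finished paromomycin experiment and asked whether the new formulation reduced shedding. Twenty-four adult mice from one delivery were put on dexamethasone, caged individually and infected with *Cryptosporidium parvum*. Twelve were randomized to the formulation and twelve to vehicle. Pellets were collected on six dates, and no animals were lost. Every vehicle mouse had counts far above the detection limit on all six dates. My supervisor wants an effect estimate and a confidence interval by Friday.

My first question is whether there was enough infection to treat. Immunosuppressed adults living alone can shed much less than those living in fours, and a large minority may never test positive. That becomes a problem when the controls sit near the detection limit, because even a good drug then has little room to show an effect.

The vehicle column settles it. All twelve animals shed heavily at every collection, so this experiment has the baseline it needs. I have no reason to discount it or request a repeat in shared cages.

I will therefore do the ordinary analysis. I will average the six counts for each mouse, keeping any zeros in the treated arm, and take log(mean + 1). Each animal had its own cage and its own random assignment, which gives me twelve independent values per arm and no clustering to correct. I will compare the arms with Welch's t test and report the difference with its 95% confidence interval. After the routine PCR check of some positive and negative samples, I can write it up, stating the housing and the control counts.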